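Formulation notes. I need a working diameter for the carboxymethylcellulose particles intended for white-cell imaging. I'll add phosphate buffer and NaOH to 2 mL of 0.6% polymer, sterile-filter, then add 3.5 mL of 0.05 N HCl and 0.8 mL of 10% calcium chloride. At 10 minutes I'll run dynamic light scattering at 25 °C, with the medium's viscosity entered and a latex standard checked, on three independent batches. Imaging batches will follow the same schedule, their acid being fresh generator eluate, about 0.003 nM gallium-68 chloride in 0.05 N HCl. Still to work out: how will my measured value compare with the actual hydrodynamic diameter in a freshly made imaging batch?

Let's put the two preparations side by side. They share the polymer, phosphate, acid, calcium and timing, so any difference has to arrive with the eluate.

Trivalent gallium can bridge carboxylates or bind phosphate, so we should count how much there is. Taking 3.5 mL at 0.003 nM gives about 10⁻¹⁴ mol. Our 12 mg of polymer carries roughly 4 × 10⁻⁵ mol of carboxylate, and we add roughly 6 × 10⁻⁴ mol of calcium. That leaves one gallium ion per several billion carboxylates. Even occupying a thousandth of those sites would take millions of times more gallium, so it cannot appreciably change crosslinking or growth.

Could the radiation cut the polymer? With a 68-minute half-life, that amount is about 1 MBq, delivering roughly a hundredth of a gray in ten minutes. Meaningful chain scission would need a dose orders of magnitude higher.

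The eluate may also contain stable metals such as zinc or iron, well in excess of the gallium. Even at micromolar levels, though, we would add only nanomoles against tens of micromoles of binding sites, so a normally functioning generator should make no detectable difference.

We should therefore expect a fresh imaging batch to have the same hydrodynamic diameter as the measured batches, within ordinary batch variation. We can use the mean of the three Z-averages as our working diameter, quoting its spread and polydispersity, for particles at 10 minutes and 25 °C in this medium.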